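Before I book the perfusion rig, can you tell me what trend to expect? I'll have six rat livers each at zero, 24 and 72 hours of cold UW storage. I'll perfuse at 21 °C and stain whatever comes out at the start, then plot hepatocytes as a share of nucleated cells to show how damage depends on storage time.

That quick plot would wrongly suggest that longer storage does less harm. Expect the share to rise at 24 hours, then drop about eightfold at 72, despite worse injury.

Instead, let the first 100 ml bypass the reservoir, and take your cells from 400 ml of oxygenated, supplemented Williams Medium E recirculated portally for 3 hours. The groups should then climb in order, from almost zero through roughly a sixth to roughly half. Book enough rig time for that full run, and plot absolute hepatocyte counts next to the shares.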